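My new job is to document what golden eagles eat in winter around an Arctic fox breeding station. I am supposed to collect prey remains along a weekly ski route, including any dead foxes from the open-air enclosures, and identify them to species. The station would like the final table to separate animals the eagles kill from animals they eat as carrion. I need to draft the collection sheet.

Naming the species is easy. The column for killed or scavenged is harder, and if I fill it from skull holes alone, I could file real kills as carrion. Some captive Arctic foxes killed by golden eagles have an unpierced skull, with punctures over the back of the neck and shoulders.

So each fox gets that area skinned and searched for holes and surrounding trauma. I'll also note whether the jaws are shut, open them, and bag any feathers for identification. Some eagle kills have feathers there even when hardly any body is left. They won't fill my column by themselves, though, because a feeding bird might have left them. Severed ribs reportedly indicate eagle feeding, which doesn't identify the killer either.

Weekly collection is too slow when most of a fox can disappear in roughly four hours, and a stripped carcass may show no talon marks. I'll ask the keepers to call me immediately, classify from wounds, tracks and camera pictures, and add a third column for unknown cause.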